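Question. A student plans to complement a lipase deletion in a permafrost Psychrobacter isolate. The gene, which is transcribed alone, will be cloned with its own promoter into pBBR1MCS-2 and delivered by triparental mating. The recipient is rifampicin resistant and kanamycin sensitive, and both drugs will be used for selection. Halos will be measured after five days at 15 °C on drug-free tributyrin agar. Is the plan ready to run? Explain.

Model answer. The usual worry in complementation is that the deletion also disrupts later genes in an operon, but this gene is transcribed alone.

A less obvious assumption is that a replication system proven in other bacteria will operate in this one. Mating only delivers DNA. To persist, a plasmid must cooperate with the host's own machinery, and success in many genera doesn't guarantee that cooperation in the next. An uncopied plasmid is diluted out, taking its marker with it.

Here, every true transconjugant depends on the isolate maintaining the pBBR1 replicon. If it cannot, there will be nothing to assay, and the student may spend weeks adjusting a mating that already transfers DNA.

The plan therefore isn't ready. pBBR1MCS-2 fails to establish in some Psychrobacter strains. Replication is probably the barrier, because adding a replication module from a native plasmid can overcome it. The evidence is limited and laboratories disagree, with the plain vector complementing a mutant in at least one strain, so this recipient needs its own test.

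The student should choose a shuttle with a native Psychrobacter replicon, an E. coli origin, a suitable marker and an origin of transfer, and introduce it empty. Next, the student should recover intact plasmid from purified transconjugants, and measure the fraction still resistant after five days without selection. The lipase gene goes in once the backbone passes.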